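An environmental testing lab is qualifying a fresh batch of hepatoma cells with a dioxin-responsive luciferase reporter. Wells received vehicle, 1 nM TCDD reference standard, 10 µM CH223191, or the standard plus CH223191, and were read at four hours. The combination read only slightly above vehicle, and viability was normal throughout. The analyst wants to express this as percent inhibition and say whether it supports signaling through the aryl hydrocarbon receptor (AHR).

Each reading is background plus induced light. Subtracting matched backgrounds isolates induction, so retention is R = (combination − antagonist alone) / (agonist alone − vehicle), and percent inhibition is 100 × (1 − R).

R tracks AHR dependence only if the antagonist blocks that particular ligand. SU5416 can keep R near one despite needing AHR, and so requires calibration and genetic testing, although results across labs are mixed and need checking locally.

Here the agonist is TCDD, which CH223191 does block. Calculate inhibition as usual, check that replicates agree, and report support for AHR signaling.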